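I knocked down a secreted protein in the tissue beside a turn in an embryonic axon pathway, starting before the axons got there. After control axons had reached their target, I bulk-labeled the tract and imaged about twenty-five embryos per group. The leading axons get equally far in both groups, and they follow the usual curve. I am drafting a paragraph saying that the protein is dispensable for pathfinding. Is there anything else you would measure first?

Yes, measure whether the tract thins after the turn. Many axons could have stopped there while the rest produced the normal curve and leading edge you saw.

Have someone blind to treatment find the turn from control landmarks. In each well-labeled embryo, they should divide the tract's maximum width past the turn by its width across the turn. Include the embryos that look fine. If knockdown lowers this ratio relative to sibling controls, check for true downstream narrowing and axon tips gathered at the turn. Together, these would indicate a partial stall and change your conclusion.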